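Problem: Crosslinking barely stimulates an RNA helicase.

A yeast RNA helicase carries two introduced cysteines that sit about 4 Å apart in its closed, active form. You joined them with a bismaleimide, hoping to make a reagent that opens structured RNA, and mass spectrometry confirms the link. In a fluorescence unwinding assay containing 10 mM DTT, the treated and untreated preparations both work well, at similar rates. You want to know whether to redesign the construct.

The usual test compares treated with untreated protein, but it fails if the untreated protein is locked too. Cysteines this close can form a disulfide unaided, and 10 mM DTT may leave it intact. Suspect that both preparations are closed, and obtain an open control before redesigning.

Assay untreated mutant, crosslinked mutant and wild type in 0, 10, 25, 50, 100 and 150 mM fresh DTT. The bismaleimide link resists reduction, so a decline confined to the untreated mutant indicates a disulfide. A decline in all three suggests general inhibition.

Adopt the lowest dose and shortest incubation at which untreated activity divided by crosslinked activity settles at a low value. An untested starting point is 100 mM at pH 8 for 30–60 minutes at room temperature. Maintain the chosen dose in both unwinding reactions, since the bond can return after dilution.

You may need more than about 50 mM, but that guidance rests on indirect evidence from one helicase. Confirm reduction by acid-quenching your assay mixture, alkylating it in denaturant and running mass spectrometry.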